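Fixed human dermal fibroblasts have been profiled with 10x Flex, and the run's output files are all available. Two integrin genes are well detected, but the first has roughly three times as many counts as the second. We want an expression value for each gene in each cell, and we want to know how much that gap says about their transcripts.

Begin with how a count arises. A probe pair binds its target, is ligated, and is sequenced. For transcript abundance A and probe efficiency e, the expected count is A × e, so a three-probe total is A × (e1 + e2 + e3).

These efficiencies can differ over a hundredfold. Three comparable probes give 3Ae, whereas one working probe gives about Ae. That alone could explain the integrin gap, and dividing both totals by three preserves it. The divisor should count only probes that contribute.

Because a gene's probes share A, their means reveal their relative efficiencies. Take the raw probe-by-barcode matrix, keep real cells, and compute each probe's mean with zeros included. Define r = probe mean / highest probe mean for that gene. Retain probes with r ≥ 0.2, calculate each cell's value as retained counts / number of retained probes, and normalize.

The threshold is a heuristic, so repeat with 0.1 and 0.3. The surviving efficiencies remain unknown, which means these values are not absolute abundances. Improved accuracy is unproven, so report the gap under default sums too.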